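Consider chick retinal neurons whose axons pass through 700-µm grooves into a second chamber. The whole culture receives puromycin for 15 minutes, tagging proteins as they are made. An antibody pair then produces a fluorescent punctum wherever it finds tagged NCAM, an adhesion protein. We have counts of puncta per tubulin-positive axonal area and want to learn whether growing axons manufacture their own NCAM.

An axonal punctum has three possible sources, so approximately:

Density = local synthesis + crossover from the somatic side + background.

Distance cannot eliminate the middle term. Travelling 700 µm in 900 seconds requires about 0.8 µm/s, within reach of fast transport, and puromycin itself might spread. Global translation inhibition removes the first two terms together. To separate them, we must choose where the label goes.

Apply identical pulses to single compartments of sister chambers, keeping the treated side at lower volume and fixing immediately. Count at matched distances.

Axonal puromycin after axonal inhibitor pretreatment gives B = background.

Axonal puromycin alone gives A = local synthesis + B, provided imaging shows virtually unlabelled cell bodies.

Somatic puromycin alone, confirmed by somatic puncta, gives the axonal density S = crossover + B.

It follows that A > B across independent cultures supports local synthesis, and A > S adds weight. The ratio (S − B)/(A − B) roughly expresses crossover relative to local signal. Because A contains no crossover term, subtracting S would be wrong. Evidence on crossover's size is sparse, so measure it for each protein.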